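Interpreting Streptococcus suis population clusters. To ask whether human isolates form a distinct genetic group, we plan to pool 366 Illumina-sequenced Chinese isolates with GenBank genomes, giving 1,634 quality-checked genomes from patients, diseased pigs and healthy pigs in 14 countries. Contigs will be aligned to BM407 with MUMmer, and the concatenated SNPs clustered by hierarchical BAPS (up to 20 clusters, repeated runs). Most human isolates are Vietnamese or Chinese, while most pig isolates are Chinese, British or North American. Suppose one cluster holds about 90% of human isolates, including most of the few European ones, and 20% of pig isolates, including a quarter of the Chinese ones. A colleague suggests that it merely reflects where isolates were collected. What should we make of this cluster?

The cluster is best read as a real human-associated lineage that also circulates in pigs. Where the isolates were collected cannot by itself explain it.

The colleague's suggestion is reasonable to check, because BAPS groups genomes by shared variants, whatever the reason they are shared. With human isolates coming mostly from Asia and many pig isolates from Britain and North America, a regional lineage could look like a host-associated one. If that were the whole explanation, however, human and pig isolates from the same country would fall into the cluster at similar rates, and human isolates from distant regions would mostly fall outside it.

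Neither prediction fits. China supplies many isolates from both hosts, and only a quarter of its pig isolates belong to the cluster. Since just 10% of all human isolates lie outside it, a large contributor such as China must have most of its human isolates inside. The host difference therefore persists within one country. Most European human isolates also join the cluster, although they were collected thousands of kilometres from the Asian ones. They are few, so their exact proportion is imprecise, but they point the same way as the Chinese comparison.

Uneven sampling can still affect the size of the pooled contrast, so 90% versus 20% describes this collection and should not be treated as a worldwide estimate. Tabulating cluster membership by host within each country will show the colleague the relevant comparison directly.

The pig isolates in the cluster are what we would expect for a zoonosis acquired from pigs and pork. We can report that human disease isolates are concentrated in one genetically distinct, geographically widespread subset of the S. suis population, with pigs as its likely reservoir.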